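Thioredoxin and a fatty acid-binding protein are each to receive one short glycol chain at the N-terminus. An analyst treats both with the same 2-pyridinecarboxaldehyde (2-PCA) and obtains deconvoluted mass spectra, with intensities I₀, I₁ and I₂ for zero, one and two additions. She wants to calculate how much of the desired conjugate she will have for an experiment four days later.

Let a be terminal occupancy and b the occupancy of another site, which need not be lysine. Assuming independence for illustration, the singly labeled fraction is

Y = I₁/(I₀ + I₁ + I₂) = a(1 − b) + b(1 − a).

Only the first term is wanted, but Y counts both. Persistent double labeling, ab, shows that b is nonzero. If terminal adducts decay faster, the unwanted term gains share with time.

Both occupancies and their decay rates depend jointly on protein and reagent, and existing evidence is too limited to predict them. It follows that she must compare several reagents on each protein.

She should therefore react 50 µM aliquots with 100 equivalents of different 2-PCAs or a triazolecarbaldehyde (phosphate, pH 7.5, 37 °C, 23 hours), recording spectra before and after dialysis (24 hours, 4 °C). Surviving I₂ calls for digestion and tandem mass spectrometry, or another reagent.

With labeled fraction F = 1 − I₀/ΣI, loss equals 1 − F(t)/F(0). She measures this at storage and working temperatures under dialysis, since reattachment inflates F. Each protein's best reagent maximizes correctly placed single label on day four.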